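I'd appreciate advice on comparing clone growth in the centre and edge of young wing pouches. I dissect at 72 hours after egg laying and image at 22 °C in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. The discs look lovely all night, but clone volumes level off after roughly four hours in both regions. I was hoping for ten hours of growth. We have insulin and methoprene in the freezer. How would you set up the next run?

Add adenosine deaminase (ADA) at 8.3 ng/ml, and test it before either hormone. Your medium was developed mainly for older discs, and young ones can stall in it while looking fine. Larvae secrete deaminases to remove adenosine, which can inhibit proliferation, and adding hormones would not replace that activity. Methoprene reportedly gave no benefit in this setting.

1. Buffer 47 ml of Grace's with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter. Add 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin.
2. Induce sparse cytosolic GFP clones 12 hours ahead of dissection.
3. On the day, add 20-hydroxyecdysone to 20 nM and 41.5 µl of freshly diluted 10 µg/ml ADA. Make a matching batch with vehicle. Note the specific activity and serum lot, as you may need to titrate.
4. Divide siblings between the two media from the moment of dissection. Keep some from each group unimaged to expose phototoxicity.
5. Mount the discs beneath a porous polycarbonate membrane on roughly 50 µm spacers. Take spinning disk stacks with 1 µm steps every ten minutes at 22 °C.
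6. Segment clones in three dimensions, because the tissue thickens and bends. Average three consecutive frames per hourly volume, and plot ln(V₂/V₁)/(t₂ − t₁) for every hour. Healthy tissue should double in very roughly eight to eleven hours.
7. Compare late volume growth and mitoses between the groups.

If growth lasts longer with ADA, your plateau depended on the medium, and you should compare centre and edge in supplemented cultures. If nothing changes, look at oxygen supply, compression and insulin signalling.

Keep the vehicle control, because this advice rests on qualitative experience. The size of the benefit and the best dose are unsettled, and improvement would not prove that adenosine caused your stall. Run a pilot before exceeding 12 hours or moving to 25 °C.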